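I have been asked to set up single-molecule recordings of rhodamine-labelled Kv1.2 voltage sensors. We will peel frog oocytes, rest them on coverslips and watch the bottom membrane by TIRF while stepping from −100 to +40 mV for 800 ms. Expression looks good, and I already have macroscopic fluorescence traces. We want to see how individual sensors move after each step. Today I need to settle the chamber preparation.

My first thought is BSA to stop the membrane sticking, but what I actually need is a path for current underneath it. Charging time varies inversely with gap height, and a few nanometres of protein could leave a lag of around ten milliseconds that my electrodes would never show. I need a saline-filled cushion inside the roughly 100 nm TIRF field.

Large polyethylenimine (PEI) provides one, although I would instinctively have avoided a polycation. I will cover piranha-cleaned, rinsed and nitrogen-dried glass with PEI of molecular weight about 750,000, at about 8.6 mg/mL in pH 7.4 recording saline. After 30 minutes I will wash thoroughly with saline, keep the chamber full and lower in the peeled oocyte.

I do not know the resulting thickness, so I will time the underside's charging with di-8-ANEPPS, with and without PEI. It must be several times quicker than the sensors, or I will revise the coating or contact area. Single spots must also stay visible and average to my macroscopic traces.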